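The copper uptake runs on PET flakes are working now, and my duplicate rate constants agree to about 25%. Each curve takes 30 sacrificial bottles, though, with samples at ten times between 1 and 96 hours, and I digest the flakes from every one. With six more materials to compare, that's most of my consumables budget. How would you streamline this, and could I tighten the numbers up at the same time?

I'd cut to 12 bottles per material and replace digestion with an acid leach, since the copper should be mostly on or near the surface.

1. Validate the leach first. Shake loaded flakes overnight in 2% nitric acid, then digest the residue. Recovery above about 95% is enough, but spot-check each new material.
2. Use your existing curves to choose twelve single times, three within the first hour and the rest spaced logarithmically to the plateau, including 96 hours. Refit your old data using only the nearest points to see what you'd lose.
3. Sieve to a narrow size range, pre-wet overnight, and fix the pH and rinse time. Flake variation is probably much of your scatter, so use more flakes per bottle, with proportionally more solution.
4. Fit all the points together by nonlinear regression, and run alternate time points on different days so the uncertainty is realistic. Use q = qe − (qe − q0)exp(−kt), with q0 free and no (0,0) point. Forcing the curve through zero lets fast early uptake inflate k differently for each material, which duplicates won't reveal. Try both fits on your PET data first.

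If the flakes remove at least 20 to 30% of the dissolved copper, you can save more by sampling the water from three larger bottles per material, plus a plastic-free control. Withdraw under 10% in total, and leach the flakes only at the end for mass balance. You'd then need to model the falling concentration, as the equation above assumes under 10% depletion.

Agreement to 25% is already respectable and, if it survives the refit, should distinguish differences above roughly twofold, so save extra replicates for close comparisons. Acid-washing and reusing the bottles will also help the budget.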